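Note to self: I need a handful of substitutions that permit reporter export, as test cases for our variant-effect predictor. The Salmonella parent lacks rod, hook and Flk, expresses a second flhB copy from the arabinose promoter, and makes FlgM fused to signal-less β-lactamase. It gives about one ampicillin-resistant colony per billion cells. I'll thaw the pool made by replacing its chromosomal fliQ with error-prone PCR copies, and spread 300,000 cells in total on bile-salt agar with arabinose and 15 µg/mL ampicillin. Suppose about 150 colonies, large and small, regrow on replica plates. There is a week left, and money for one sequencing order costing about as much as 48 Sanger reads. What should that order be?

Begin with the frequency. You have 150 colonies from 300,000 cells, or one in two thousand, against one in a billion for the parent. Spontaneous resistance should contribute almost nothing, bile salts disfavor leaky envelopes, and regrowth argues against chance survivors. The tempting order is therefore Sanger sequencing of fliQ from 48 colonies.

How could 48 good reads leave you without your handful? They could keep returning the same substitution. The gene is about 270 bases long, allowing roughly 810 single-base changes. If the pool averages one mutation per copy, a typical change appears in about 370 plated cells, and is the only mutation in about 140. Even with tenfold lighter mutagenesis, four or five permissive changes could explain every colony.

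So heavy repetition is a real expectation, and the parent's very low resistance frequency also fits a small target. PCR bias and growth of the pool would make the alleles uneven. Would that repetition actually defeat your purpose, though? You need a handful of substitutions, and 48 colonies are about a third of everything recovered. An allele making up a tenth of the survivors is almost certain to appear, and one making up a twentieth will appear more than nine times in ten. If four or five changes account for most colonies, you should find most or all of them. What you would mainly miss are rare alleles, and you do not need a complete catalog.

Pooled sequencing could reach those, but plating and replica plating will use part of your week, leaving little room for a slower service. A single Sanger read spans this gene, usually returns within a day or two, and shows whether a substitution stands alone in a strain you can retest.

Order 48 Sanger reads of fliQ amplicons, one per colony, with a primer far enough outside the gene to cover it all. Pick both large and small colonies from across the plates, and use clean reads with a single amino acid change as your test cases. I am confident that the resistance will mostly trace to fliQ, and moderately confident that the pool holds a handful of distinct substitutions.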